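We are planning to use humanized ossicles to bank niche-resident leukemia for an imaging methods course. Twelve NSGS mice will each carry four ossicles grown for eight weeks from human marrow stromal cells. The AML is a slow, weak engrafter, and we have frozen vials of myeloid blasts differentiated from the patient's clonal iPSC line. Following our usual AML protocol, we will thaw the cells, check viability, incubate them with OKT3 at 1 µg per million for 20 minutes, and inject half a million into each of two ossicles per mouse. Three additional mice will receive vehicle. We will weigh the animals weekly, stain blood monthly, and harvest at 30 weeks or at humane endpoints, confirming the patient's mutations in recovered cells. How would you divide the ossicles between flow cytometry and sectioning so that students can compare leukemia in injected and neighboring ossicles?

Each mouse gives you two injected and two uninjected ossicles, so both methods can have a matched pair from the same animal. Halving every ossicle would control better for variation between them, but cutting small, unfixed bony tissue risks damaging the architecture that students need to see.

Weak engraftment could leave some ossicles nearly empty, particularly the uninjected ones. Still, direct injection, human stroma, NSGS cytokines and 30 weeks already favor the graft, and negative monthly bleeds would not rule out disease in the niche. Sparse neighboring ossicles would make a useful contrast, although they would reflect spread through the circulation more than proximity.

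The origin of the cells matters more. OKT3 is in your usual protocol because primary AML samples contain T cells that can cause graft-versus-host disease. Myeloid blasts differentiated from a clonal iPSC line should contain none, so the antibody has no target. It is unlikely to do harm, but it costs reagent and keeps fragile thawed cells waiting. The contaminant these vials could carry is undifferentiated iPSCs, which would have months to form teratomas in an immunodeficient host. I think that risk is modest if the differentiation was clean, but viability and body weight could both miss it, and a teratoma would carry the patient's mutations too.

I would drop OKT3 and, before injecting, stain an aliquot for human CD45 and TRA-1-60, sorting for CD45-positive, TRA-1-60-negative cells only if a pluripotent population appears. At harvest, randomly assign one injected and one uninjected ossicle from each mouse to flow, and fix the other pair intact for sectioning. Split the vehicle ossicles evenly as well. That gives up to twelve matched pairs per method, with the flow results indicating which animals' blocks to cut first.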